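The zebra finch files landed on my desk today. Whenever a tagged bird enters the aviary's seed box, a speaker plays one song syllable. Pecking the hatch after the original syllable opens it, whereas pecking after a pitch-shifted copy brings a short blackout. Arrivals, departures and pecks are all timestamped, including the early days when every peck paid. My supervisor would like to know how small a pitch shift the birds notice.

What does a missing peck mean here? A bird that hops in and straight out probably never wanted seed. Calling that a rejection of the original syllable adds a false alarm, and enough of those would make good ears look mediocre.

The early days should reveal such hops as a narrow cluster of short stays with hardly any pecks. I need to take the boundary from these birds, before seeing any sensitivity scores. Without a distinct cluster, I won't filter. Otherwise, every stay below that boundary goes, for originals and copies alike, while longer peckless stays remain.

Next come withholding rates, (peckless stays + 0.5)/(stays + 1), matched by bird, shift and days. I convert them to normal quantiles and subtract original from shifted to get d′. The shift at which it reaches 1 is my answer.

Still, a finch that recognises the copy might simply leave. Losing more shifted stays than original ones would hint at that, and plunging hit rates would undermine the filter. I'll try nearby boundaries and show my supervisor the all-visits answer alongside.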